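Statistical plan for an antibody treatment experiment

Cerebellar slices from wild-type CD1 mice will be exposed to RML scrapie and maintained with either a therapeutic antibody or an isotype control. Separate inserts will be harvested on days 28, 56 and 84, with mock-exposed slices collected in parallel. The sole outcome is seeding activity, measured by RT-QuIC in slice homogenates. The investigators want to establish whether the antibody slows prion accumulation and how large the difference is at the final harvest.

The schedule will stand as proposed. An 84-day experiment would be too short if it had to show preservation of neurons or synapses, because detectable loss in these slices trails prion accumulation by about two months and calls for comparisons on days 140–168. Here the only outcome is seeding activity. That is expected to rise roughly tenfold every 11–12 days and level off at around eleven weeks, so the planned harvests cover both the rise and the plateau.

Log10 seeding activity will be modelled with treatment, harvest day as a categorical factor, and their interaction. The insert will be the experimental unit, with assay wells treated as technical replicates. Antibody-versus-control differences will be reported for each day as fold changes with 95% confidence intervals. The earlier harvests will reveal any delay that has disappeared by day 84.

Mocks must remain negative, and infected controls must show rising activity for the run to be accepted. Conclusions will concern prion accumulation alone, and cultures will end on day 84.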